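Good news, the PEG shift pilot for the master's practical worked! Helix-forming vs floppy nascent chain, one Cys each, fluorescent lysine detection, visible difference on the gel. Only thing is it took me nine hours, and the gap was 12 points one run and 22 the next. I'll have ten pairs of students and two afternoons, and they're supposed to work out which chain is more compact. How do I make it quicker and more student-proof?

Make the stalled complexes yourself beforehand, pellet away the DTT, and snap-freeze single-use aliquots from one pooled batch. Students can then label and quench on afternoon one, and run precast Bis-Tris gels and image directly on afternoon two.

One Cys each can give the wrong ranking, because a floppy chain may label less even outside the tunnel. Scan 20 to 45 residues from the P site yourself, then give students one discriminating and one exposed position per chain. The lower discriminating/exposed ratio marks the more compact chain.

The variable gap probably reflects DTT carryover, hydrolysed reagent or timing. Supply dry PEG-maleimide portions to dissolve just before use, fix the time on ice, and provide a ready-made DTT quench. Rehearse with thawed aliquots at 10, 30 and 60 minutes and pick the widest gap between ratios. RNase after quenching clears fluorescent tRNA background.

Have each pair run all four constructs, coded, in duplicate with no-PEG controls, then pool the class's ratios, since one pair could easily miss a small gap. Keep spare aliquots and a good gel image for anyone whose run fails.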